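Neat trifluoroacetic acid is meant to break bacteria open so that their proteins can be identified by mass spectrometry. It serves for several species, but in *Staphylococcus aureus* it yields far fewer peptides than beating with beads, possibly because the wall partly survives. Killing and total protein both look normal. A treatment can thus pass easy tests while leaving much of a cell undetected.

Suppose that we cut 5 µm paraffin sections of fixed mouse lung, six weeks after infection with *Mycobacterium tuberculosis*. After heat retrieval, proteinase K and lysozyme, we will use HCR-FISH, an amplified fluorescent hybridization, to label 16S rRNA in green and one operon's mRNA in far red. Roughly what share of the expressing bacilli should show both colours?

This plan also trusts a general treatment to open an unusual wall. Where opening is partial, plentiful molecules still register and scarce ones vanish. Green rRNA gives the same false comfort as normal protein yield, while the mRNA corresponds to the missing peptides. No step targets the capsule or the waxy mycolic acids covering lysozyme's substrate, so too little probe will probably enter. The share could be low, with many expressing cells scored as silent.

Beads would destroy the section, so dismantle the envelope chemically, from the outside in, with RNase inhibitor throughout. Digest the capsule with amylase and pullulanase for an hour. Follow with 1% SDS, proteinase K, achromopeptidase, and 2.5 minutes in 0.2 M HCl. Apply two recombinant mycolate esterases, TDM hydrolase (1 mg/mL) and lysin B (1.5 mg/mL), for two hours at 37°C. Then give lysozyme an hour, and only afterwards retrieve at 95°C for 15 minutes. Laboratories report mixed results and the mRNA gain is unmeasured, so compare both pretreatments on a transcript known to be expressed.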